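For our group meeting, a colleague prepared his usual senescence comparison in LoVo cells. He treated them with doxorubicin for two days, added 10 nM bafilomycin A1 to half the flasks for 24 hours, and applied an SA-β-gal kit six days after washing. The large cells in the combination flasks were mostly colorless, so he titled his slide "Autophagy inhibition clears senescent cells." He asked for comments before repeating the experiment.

The slide's claim does not follow from the stain. Bafilomycin can suppress this lysosomal readout for at least a week, so six days of recovery is no safeguard. Those large, colorless cells may be the very population he thinks has gone.

The repeat should define senescence without SA-β-gal. He should image cells after 24 hours with EdU and count unlabeled ones whose size and p21 exceed the untreated 95th percentiles. He should also collect counts and propidium iodide DNA profiles before bafilomycin, at its removal and at the finish, preserving giant singlets and using fixed gates. Multiplying the fraction above 4C by the count gives polyploid cells per flask. Both figures matter, because reduced diploid regrowth can raise the fraction by itself.

Clearance would be credible if arrested cells fell in absolute number, with supporting death measurements. Persistent arrested cells and sustained IL-8 and VEGF secretion per cell would favor interference. These proxies need validation in LoVo, starting with agreement between the imaging score and the kit in doxorubicin-only flasks.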